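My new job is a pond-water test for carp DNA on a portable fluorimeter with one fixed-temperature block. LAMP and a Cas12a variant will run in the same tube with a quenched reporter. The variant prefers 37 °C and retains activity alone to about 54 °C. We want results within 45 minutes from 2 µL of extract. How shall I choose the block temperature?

One setting must serve both a reaction that supplies material and another that reports it. Where the reporting catalyst acts over and over, a trickle of material can suffice, so the compromise should lean towards that catalyst.

Each activated Cas12a cuts many reporters. Choosing by gel or DNA-binding dye would reward the polymerase instead, probably sending me too hot and making occupied ponds look empty.

The optimum could be cooler than either LAMP convention or the nuclease's solo limit suggests, because even invisible amplification can be enough. For SfaTnpB it is around 46–48 °C, but I must measure mine. I'll try complete reactions every 2 °C from 42 to 54 °C with 1,000 copies, judging reporter signal over blanks. If primers or polymerase dampen cleavage, I'll lower them. Then I'll pick whichever temperature consistently finds the fewest copies in 45 minutes, and confirm against qPCR on pond extracts and related fish.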